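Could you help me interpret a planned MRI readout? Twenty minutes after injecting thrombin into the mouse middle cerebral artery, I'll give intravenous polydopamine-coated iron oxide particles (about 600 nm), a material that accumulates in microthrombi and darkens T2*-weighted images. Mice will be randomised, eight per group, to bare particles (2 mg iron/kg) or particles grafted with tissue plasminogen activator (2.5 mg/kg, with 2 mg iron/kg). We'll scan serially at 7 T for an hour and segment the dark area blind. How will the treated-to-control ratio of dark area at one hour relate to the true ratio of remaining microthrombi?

If this experiment gave a wrong answer despite randomisation and blinding, the likeliest hidden step would be labelling. MRI detects retained iron, and the two arms receive different particle surfaces. Should grafted tPA prevent binding, intact microthrombi would go unseen and appear dissolved.

The protein load is substantial, so some change in binding is plausible. However, mimicking a halving of clot burden would require enough loss of iron to halve the segmented area. Tissue plasminogen activator itself binds fibrin, so grafting supplies an attachment route even where it covers polydopamine, and a few particles can darken a voxel. Wholesale labelling failure is therefore unlikely. The serial scans also help expose it: poor binding gives a small area from the outset, whereas lysis gives initial darkening that then clears. Only lysis preceding the first scan would blur that distinction.

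The other concern is the conversion of iron into area. Blooming exaggerates small deposits and merges neighbouring ones, so a partly dissolved thrombus can remain nearly as dark. This limits numerical precision and tends to understate clearance, but should not reverse a substantial effect, since freed particles wash out and are cleared by the liver and spleen.

The one-hour ratio should therefore follow the true ratio in direction and rough size, without being an exact fraction of microthrombi remaining. Scan as early as possible and report each animal's decline alongside the endpoint. Similar early areas followed by faster clearing with tPA would support dissolution, whereas a deficit already present in the first scan would need fibrin histology to interpret.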